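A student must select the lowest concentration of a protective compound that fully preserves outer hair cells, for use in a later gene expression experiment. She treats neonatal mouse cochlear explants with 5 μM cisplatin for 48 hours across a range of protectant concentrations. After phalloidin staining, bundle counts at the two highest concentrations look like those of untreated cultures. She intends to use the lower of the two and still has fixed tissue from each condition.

A hair bundle can remain at the surface without its cell body after cisplatin exposure, an injury called decapitation.

**Question 1. Why might her chosen concentration be too low?**

Phalloidin stains these remnants, so incomplete protection can look complete. Expect several percent of cells, roughly 7%, to be decapitated by cisplatin at this exposure. That figure is too uncertain to use as a correction, so she must examine her own tissue.

**Question 2. How should she choose instead?**

She should label with both phalloidin and anti-myosin VIIa, image equal lengths at matched positions, and follow each bundle down through single optical planes. Only bundles joined to a labeled body count as intact, and bodies lacking bundles are listed separately. For each region, survival is 100 × mean treated intact count / mean untreated intact count. Her choice should rest on those values.

**Question 3. Would gentamicin demand the same effort?**

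Usually it would not. At the same dose and duration it decapitates only about 2% of cells, so bundles approximate survival reasonably well. A different exposure needs a double-labeled pilot first.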